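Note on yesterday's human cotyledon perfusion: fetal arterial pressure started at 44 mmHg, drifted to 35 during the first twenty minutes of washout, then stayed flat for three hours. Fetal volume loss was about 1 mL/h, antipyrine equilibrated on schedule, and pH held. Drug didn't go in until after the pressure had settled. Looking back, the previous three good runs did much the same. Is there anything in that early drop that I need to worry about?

No, that early drop is normal settling. The fetal vessels are constricted after delivery and handling, and they relax as the tissue warms and residual blood and vasoconstrictors wash out. A leak would have shown up as volume loss, and my 1 mL/h is comfortably within the usual limit of 2 to 3 mL/h.

With a flat 35 mmHg for three hours, normal antipyrine transfer and drug added only after the plateau, I can keep this run alongside the other three.

Next time I'll use the same washout, dose once pressure has been steady for about ten minutes, and record that plateau as baseline. I'd only investigate a fall that failed to level off or came with increasing volume loss.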